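A microbial ecologist would naturally assume that a filter which makes a known control look right must suit real samples. But raising an abundance cutoff until an evenly mixed control loses its spurious sequences also removes real organisms from natural communities. The control's members are all plentiful, whereas many wild ones are rare.

Likewise, a cell engineer adding the clock repressor CRY1 expects good clones to contain extra protein. Working clones can contain less, possibly because feedback lowers native production and protective partners. Keeping only high-protein clones throws them away, whereas testing repression of CRY1's targets finds them.

Both filters demand a property that some true cases lack.

**Exercise**

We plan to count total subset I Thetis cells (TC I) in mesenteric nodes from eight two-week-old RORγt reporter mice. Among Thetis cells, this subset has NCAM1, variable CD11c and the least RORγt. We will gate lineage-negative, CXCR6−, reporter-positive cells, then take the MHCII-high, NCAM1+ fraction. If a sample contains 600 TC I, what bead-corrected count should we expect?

**Solution**

An early yes-or-no decision rests on a trait that is faint in the target population. Errors at such a step fall on the faintest members, and later steps never see them. Here the reporter boundary corresponds to the abundance cutoff or protein threshold, and dim TC I to the rare organisms or low-protein clones. The count will be low, and TC I will falsely appear uniformly RORγt-positive.

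Analogy cannot supply the size of the error. At this age and site, about 40–50% of TC I lack reporter signal, so expect roughly 300–360 cells. RORγt fate mapping misses most of the remainder too.

For the total, take live, single, CD45+, lineage-negative, CXCR6−, MHCII-high cells without gating on RORγt. Set the NCAM1 boundary with a fluorescence-minus-one control and count every positive cell. About 50–60% of that final gate should show the reporter.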